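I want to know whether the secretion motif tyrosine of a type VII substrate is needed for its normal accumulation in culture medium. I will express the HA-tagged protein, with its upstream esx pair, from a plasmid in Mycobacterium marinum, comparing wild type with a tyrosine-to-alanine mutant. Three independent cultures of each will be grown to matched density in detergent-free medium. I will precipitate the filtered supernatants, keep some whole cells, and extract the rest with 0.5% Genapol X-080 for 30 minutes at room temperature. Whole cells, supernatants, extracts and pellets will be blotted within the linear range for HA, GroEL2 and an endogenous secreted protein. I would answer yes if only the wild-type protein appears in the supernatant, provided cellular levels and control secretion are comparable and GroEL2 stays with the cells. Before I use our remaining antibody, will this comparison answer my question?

Your answer will rest on an HA band being present in one supernatant and missing from the other, so consider how each could come about. The wild-type protein could reach the medium through lysis, but then GroEL2 should accompany it, and you require that marker to stay with the cells. Growing without detergent also avoids washing surface proteins into the medium, and filtration removes stray bacteria.

The mutant band could be missing because the protein is poorly made or unstable in the cell, which your whole-cell comparison would reveal. That same lane shows that the substitution has not stopped the antibody from recognising the tag. A failed precipitation, or a mutant that blocks the export machinery generally, is addressed by your endogenous secreted protein to the extent that it shares those steps. With matched densities, three cultures and blots in the linear range, a chance handling loss is an unlikely explanation for a consistent absence.

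Could the mutant be exported and then remain stuck to the cell surface? That is a real possibility in M. marinum, where type VII substrates often stay associated with the capsule, and your Genapol extracts will help you see it. It would matter greatly if you were claiming that the tyrosine is needed to cross the envelope. You are asking whether it is needed for normal accumulation in the medium, though, and surface retention would still mean yes. So would degradation after release. Removal of the tag alone could hide a secreted protein, but both constructs carry the same tag in the same host, so a single substitution would have to cause nearly complete clipping of only the exported copies. That is remote enough that I would not spend scarce antibody on it.

Yes, I am fairly confident that this comparison will answer your question, and I would run it as designed. If you see the pattern you describe, you can conclude that the tyrosine is needed for normal accumulation in culture medium.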